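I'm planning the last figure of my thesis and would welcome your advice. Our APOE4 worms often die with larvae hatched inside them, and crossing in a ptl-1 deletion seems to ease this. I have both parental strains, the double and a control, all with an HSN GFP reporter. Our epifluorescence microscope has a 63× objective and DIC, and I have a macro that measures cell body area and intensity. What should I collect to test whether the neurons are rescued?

Build the figure around the shape of the first 11 µm or so of axon, between the soma and vulval muscles. Your macro would mislead you, because the deletion itself gives larger-looking, dimmer somas with no extra internal hatching. Kinked axons are easily dismissed as wiring mistakes, but in this model they emerge in adults and follow dysfunction.

1. Move all imaging animals onto FUdR at mid-to-late L4. This avoids distortion by larvae and keeps the sickest animals in your sample. Leave siblings untreated.

2. Photograph 80–100 worms of each genotype on adult day 3, and have someone code the files.

3. Study known controls first. A little over half have a thicker segment running anteriorly before a right-angle ventral turn. The others send one thin segment directly ventrally. Both are normal.

4. Flag any axon with an additional turn of about 90°, an atypical run at about 45° or an anteriorly pointing hook, however intact it looks.

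5. Compare flagged axons as a share of those scored, using a chi-squared test. Expect APOE4 to raise the share roughly two- to threefold and any rescue to be partial. Add traced path length as support.

6. Record blebbing, beading and missing processes or cells independently. These can reflect dysfunction by day 3, but may not appear in your stocks. Both APOE4 and the deletion weaken GFP, so search for any missing soma by DIC.

7. Count internal hatching in the untreated siblings. Trust a readout only if it orders the genotypes similarly, leaving the deletion-only strain close to control.

8. Examine L4 and day 1 animals, including soma distances from the vulva and nerve cord. Larval defects or misplaced somas would point toward development.

If the shapes arise late, label them age-related axon dysmorphia. They do not establish cell death, and their link to behavior rests on qualitative, population-level work from a single laboratory.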